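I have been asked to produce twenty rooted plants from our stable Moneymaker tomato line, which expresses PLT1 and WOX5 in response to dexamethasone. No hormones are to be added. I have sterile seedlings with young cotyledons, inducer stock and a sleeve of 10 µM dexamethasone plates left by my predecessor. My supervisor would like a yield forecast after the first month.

A quick forecast from those plates would count structures that will never become plants. With inducer throughout the medium, these cotyledons become covered in globular structures that go no further. I need to induce one small spot and accept fewer embryos that can mature.

I will drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. The beads then need over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8, followed by a soak in that medium plus 10 µM dexamethasone. They go on the upper face of cotyledons lying on plates free of inducer and hormones. Two hours of loading and one bead apiece are my starting guesses.

Embryos should appear around week four. Once they are cotyledonary, I will grow them without inducer, expecting shoots near week eleven. I have no established conversion rate to forecast from, so I will track rooted plants per explant, with solvent-only beads and a few of the inherited plates for comparison.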